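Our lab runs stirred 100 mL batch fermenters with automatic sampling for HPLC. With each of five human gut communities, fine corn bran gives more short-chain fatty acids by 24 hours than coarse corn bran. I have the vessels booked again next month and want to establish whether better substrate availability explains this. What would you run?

Most people would measure leftover bran first, but greater breakdown cannot exclude physical stimulation. Inert solids can raise acid output modestly, with finer solids raising it more, even after a day in 5% glucose.

Instead, run each community with washed glass beads matching both bran sizes, at 0, 1, 5 and 25 g per vessel. Supply the same glucose to every one, since starving communities would conceal the response. Compare bead and bran size effects within donors at similar surface area. Published findings are mixed, so see whether it holds under your stirring conditions.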